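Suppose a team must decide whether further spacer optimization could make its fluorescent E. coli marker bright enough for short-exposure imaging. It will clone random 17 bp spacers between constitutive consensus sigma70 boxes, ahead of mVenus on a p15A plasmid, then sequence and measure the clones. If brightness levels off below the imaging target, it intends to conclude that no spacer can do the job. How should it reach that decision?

A variant's frequency among colonies is proportional to its frequency in the assembled DNA multiplied by its chance of being recovered. Colonies therefore represent the design only if recovery is roughly even. Here most carry the extended −10 motif, against about one in sixteen by chance. Recovery precedes measurement, and bright and dim clones share the enrichment, so comparing them won't reveal it.

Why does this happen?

Limited evidence points to selection during cloning, but the cause is unknown. Toxic reporter RNA and interference with plasmid replication or resistance are only possibilities.

The maximum of a recovered subset can only equal or fall below that of the full design. A plateau could thus be a real limit or reflect missing variants, even if it persists with weaker translation.

To test recovery, clone the pool without boxes and a 15 bp spacer library alongside, with matched DNA and competent cells. Compare yields, and compare positional motif frequencies with both controls and chance. If only the 17 bp promoters are skewed, treat them as selected, record the plateau as a lower bound, and don't declare the target impossible.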